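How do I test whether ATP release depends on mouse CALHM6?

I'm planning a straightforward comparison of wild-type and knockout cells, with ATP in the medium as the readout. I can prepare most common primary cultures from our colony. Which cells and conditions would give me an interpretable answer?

Use resting bone marrow-derived macrophages, since other cells would need piloting. Leave them for three hours in calcium-containing medium with poly(I:C) (50 µg/ml), LPS (100 ng/ml) and the ATP-breakdown inhibitor ARL 67156 (1 mM). Measure by luciferase how far each genotype rises above its own inhibitor-only wells, then subtract the knockout's rise from the wild type's. Check LDH for unequal lysis.

You'll see quick calcium removal recommended for CALHM1. It reveals no release dependent on mouse CALHM6, and why is unresolved. A negative there can't exclude a role, so start with the long stimulation.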